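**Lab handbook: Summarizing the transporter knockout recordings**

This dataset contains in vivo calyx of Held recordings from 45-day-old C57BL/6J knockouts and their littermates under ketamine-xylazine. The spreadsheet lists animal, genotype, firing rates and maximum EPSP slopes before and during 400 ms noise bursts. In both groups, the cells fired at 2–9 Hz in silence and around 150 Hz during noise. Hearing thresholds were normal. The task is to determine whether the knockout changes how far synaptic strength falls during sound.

1. Read the firing rates first. Rapid spontaneous activity, typical of 129S2 × C57BL/6J hybrids, can mask depression, probably by weakening synapses beforehand. Every cell here is well below 20 Hz and the groups match, so that concern does not apply.
2. Divide each cell's mean slope over the last 50 ms of noise by its pre-sound mean, because this cancels differences in signal size.
3. Compare genotypes using all cells, since there is no fast group to separate. Account for animal, because cells from one mouse are not independent.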